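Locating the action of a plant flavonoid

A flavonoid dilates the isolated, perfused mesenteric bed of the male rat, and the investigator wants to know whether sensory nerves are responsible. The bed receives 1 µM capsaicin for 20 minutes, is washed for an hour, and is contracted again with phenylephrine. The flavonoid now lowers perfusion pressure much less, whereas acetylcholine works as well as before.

These observations cannot establish a neural action. Capsaicin releases calcitonin gene-related peptide, which can nearly abolish stimulated endothelial nitric oxide (NO) production within an hour. Prostanoids compensate, so acetylcholine relaxation looks normal.

Test NO separately in capsaicin-treated and vehicle-treated companion beds, at the flavonoid's dosing time. Perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine for one minute. Reduced relaxation despite a preserved NO donor response indicates an endothelial deficit. The evidence comes from one laboratory, so check your own preparation.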